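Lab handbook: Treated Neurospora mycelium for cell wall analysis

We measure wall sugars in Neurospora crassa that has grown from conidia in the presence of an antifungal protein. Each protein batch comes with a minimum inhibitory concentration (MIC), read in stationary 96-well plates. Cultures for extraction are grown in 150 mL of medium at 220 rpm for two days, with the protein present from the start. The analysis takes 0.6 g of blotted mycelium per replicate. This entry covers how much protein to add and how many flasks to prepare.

Choose the dose from a pilot in the harvest flasks, and take that pilot well below MIC/100. A protein added at inoculation can stop growth in strongly shaken cultures at roughly a sixtieth of its plate MIC, and half that dose can still cost about 95% of the biomass. The customary MIC/10 or MIC/40 may therefore leave nothing to extract.

1. Match the final vessel, volume, shaking, medium, inoculum and harvest time. The cause of the difference between plates and flasks is unknown, so a smaller stand-in may mislead. Do not rely on richer medium or extra conidia for protection.
2. Prepare twofold dilutions from MIC/16 to about MIC/1,000, plus an untreated flask, and add the protein with the conidia. The range is wide because the evidence comes from one protein and one fungus, and Neurospora may behave differently.
3. Blot and weigh each harvest at two days. If no treated flask grows, extend the series downward, since repeating an empty flask supplies no material. If all match the control, extend it upward.
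4. Repeat the promising doses and select one that inhibits consistently while leaving enough to collect. Dilute carefully, because a doubling can eliminate a small harvest.
5. Divide 0.6 g by the measured treated yield per flask and round up. For example, a yield of 0.08 g would call for eight flasks per replicate. Using the untreated yield would leave you short.
6. Compare the treated-to-control mass ratio in the main run with the pilot ratio to confirm that the treatment was equally strong. If inhibition is severe, note that wall differences may partly reflect delayed development.

Treating established mycelium for a few hours is suitable when the question concerns the immediate response. Do not substitute it here, because we want walls that were built during exposure.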